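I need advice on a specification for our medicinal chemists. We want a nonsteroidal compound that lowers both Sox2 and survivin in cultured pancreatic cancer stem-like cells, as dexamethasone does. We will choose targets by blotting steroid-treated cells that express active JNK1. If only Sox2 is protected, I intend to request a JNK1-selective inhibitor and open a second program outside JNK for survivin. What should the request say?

Do not ask the chemists to remove JNK2 activity. In these cultures, Sox2 depends mainly on JNK1 and survivin mainly on JNK2, and inhibiting the whole family lowers survivin without any steroid. Your rescue supplies only JNK1, so it would steer you toward discarding an activity you want.

Base the specification on separate JNK1 and JNK2 knockdowns, each compared with nontargeting siRNA. Blot Sox2, survivin and both kinases from the same lysates. Expect each output to fall mainly with its own isoform.

Alongside that, give 20 μM SP600125 or 7.5 μM AS602801 for 6 days, testing both to guard against off-target effects. For the steroid comparison, use two siRNAs each against the glucocorticoid receptor and MKP-1, with and without 1 μM dexamethasone. Depleting either blunts the survivin decline.

Whether the steroid itself acts through JNK2 is unsettled, but your compound only has to lower the same proteins. Draft the request for an inhibitor covering both JNK1 and JNK2, and put the second program on hold.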